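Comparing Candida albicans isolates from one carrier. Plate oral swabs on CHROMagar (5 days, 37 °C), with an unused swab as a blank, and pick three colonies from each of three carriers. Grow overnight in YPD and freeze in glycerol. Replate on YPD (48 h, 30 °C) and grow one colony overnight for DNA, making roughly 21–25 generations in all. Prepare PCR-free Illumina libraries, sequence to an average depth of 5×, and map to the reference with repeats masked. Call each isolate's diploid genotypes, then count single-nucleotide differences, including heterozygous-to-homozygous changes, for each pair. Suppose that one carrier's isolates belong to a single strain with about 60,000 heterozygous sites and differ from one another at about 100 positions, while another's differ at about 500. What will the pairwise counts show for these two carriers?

Your counts depend on how often identical genotypes would be scored as different, so I would size up culture and genotyping separately.

Culture adds very little. At roughly 10⁻¹⁰ to 10⁻⁹ mutations per base per generation, a 29 Mb diploid genome gains less than one point mutation in 25 generations. An occasional loss-of-heterozygosity event could change many sites at once, but it would be uncommon over so few generations and recognisable as a contiguous tract.

Genotyping at 5× is a much larger problem. At a heterozygous site, each allele gets an average of 2.5 reads, so the chance of never sampling a given allele is about 8%. Around 15% of heterozygous sites will therefore show only one allele and look homozygous. Dropout strikes different sites in each isolate, so two identical isolates will disagree at roughly 2 × 0.15 × 0.85, or a quarter, of those sites. With 60,000 heterozygous sites, that is about 15,000 false differences per pair. Requiring two reads per allele could push it towards 30,000. Depth and quality filters would reduce the count, but at this coverage strict ones discard most of the genome, including the real differences. PCR-free libraries and repeat masking do not fix this sampling problem.

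Assuming the second strain is similarly heterozygous, both carriers will show something of the order of 10,000 to 30,000 differences per pair, mostly scattered heterozygous-to-homozygous changes. The true gap of 400 will be swamped by variation in coverage and strain heterozygosity, so you will neither recover 100 and 500 nor rank the carriers reliably. Sequence to about 50× or more, call the isolates jointly, and compare only sites with good depth, genotype quality and allele balance in both. Sequence two independent libraries from one DNA preparation to confirm that the false-difference floor is well below 100, and count loss-of-heterozygosity tracts separately from point mutations.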